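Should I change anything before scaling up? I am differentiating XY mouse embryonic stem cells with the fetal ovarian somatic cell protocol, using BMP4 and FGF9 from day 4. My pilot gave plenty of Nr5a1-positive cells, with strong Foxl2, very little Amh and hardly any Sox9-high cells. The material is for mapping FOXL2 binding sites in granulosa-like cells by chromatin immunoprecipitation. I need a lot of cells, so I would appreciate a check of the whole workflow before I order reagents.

Your pilot produced the cells you need, so scale it up unchanged.

That expression pattern is a problem for people trying to make Sertoli-like cells, because the protocol feminizes XY lines too. They need to inhibit WNT with 20 μM IWR1 from day 4, leave BMP4 and FGF9 at their usual doses, and wait until roughly day 8. You are mapping FOXL2 in granulosa-like cells, so ovarian identity is the intended result. IWR1 would reduce expression of the very protein you plan to pull down.

Here is the ordinary workflow.

1. Make epiblast-like cells with a 42-hour induction. Then use supplemented Glasgow's medium with the same KnockOut Serum Replacement concentration as in your pilot.
2. Set up day 0 aggregates with CHIR99021 at 14 μM, BMP4 at 1 ng/mL and EGF at 50 ng/mL. Increase the number of aggregates while keeping their size the same.
3. On day 2, replace the medium with one containing retinoic acid at 3 μM, Sonic hedgehog at 30 ng/mL, PD0325901 at 1 μM, BMP4 at 1 ng/mL and EGF at 50 ng/mL.
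4. On day 4, give BMP4 at 20 ng/mL and FGF9 at 2 ng/mL.
5. Harvest on the same day as your pilot, and sort the Nr5a1-positive cells.
6. Check an aliquot from each batch for Foxl2, Fst and Rspo1, and stain it to confirm nuclear FOXL2 protein.
7. Fix the rest for immunoprecipitation, with input and IgG controls, and use independent differentiations as replicates.

The scarcity of Sox9-high cells is expected. A little Sox9 staining would not indicate a switch to testis fate either, since Pax8-positive supporting-like cells express it even in XX cultures.

Report that the line is XY, and confirm your most important binding sites in fetal ovary, as you would for any stem cell model.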